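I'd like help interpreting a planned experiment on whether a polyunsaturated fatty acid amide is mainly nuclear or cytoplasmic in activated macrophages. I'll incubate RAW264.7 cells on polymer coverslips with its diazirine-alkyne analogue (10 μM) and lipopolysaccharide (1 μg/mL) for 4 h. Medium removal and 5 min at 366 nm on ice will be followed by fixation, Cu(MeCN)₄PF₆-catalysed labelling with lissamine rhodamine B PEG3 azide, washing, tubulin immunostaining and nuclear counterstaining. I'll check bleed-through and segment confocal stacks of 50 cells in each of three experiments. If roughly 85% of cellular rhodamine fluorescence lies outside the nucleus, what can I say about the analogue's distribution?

I first wonder whether the rhodamine could be there without the probe. Dyes can stick to fixed cells, copper can promote some alkyne-independent labelling, and polymer coverslips can retain dye or lipid. However, this sulfonated, PEG-linked dye should wash out reasonably well, and confocal segmentation can exclude the coverslip surface. To turn an even split into 85:15, background would have to supply 70% of all fluorescence and lie entirely outside the nucleus. That seems unlikely with 10 μM probe, and a probe-free well taken through the click reaction would measure it.

Next I consider what the processing removes. Click solvent, washes and permeabilisation for tubulin staining will extract much of the unattached lipid, leaving mainly protein-bound tag, including any on metabolites or oxidation products. Could that hide a dominant nuclear pool? The nucleus has plenty of protein to crosslink and is accessible to small click reagents. Extraction should mostly deplete membranes and lipid droplets, which would, if anything, understate the extranuclear share. Chilling can depolymerise microtubules, so I'd check the tubulin-based cell outline against transmitted light, but a clipped outline would err in the same direction.

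Finally, I need to separate amount from concentration. If the nucleus occupies roughly a fifth to a third of the cell, uniform labelling would already put about 67–80% outside it. Some apparently nuclear signal may also be blur from the nuclear envelope.

I would read the result as showing that the retained analogue-derived label is mainly cytoplasmic, including cytoplasmic membranes and organelles, after 4 h with LPS. That is what I'd expect of a hydrophobic fatty acid amide. I'd report the 85% alongside mean intensity per volume in each compartment, since the percentage alone doesn't establish strong nuclear exclusion or rule out a small functional nuclear pool.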